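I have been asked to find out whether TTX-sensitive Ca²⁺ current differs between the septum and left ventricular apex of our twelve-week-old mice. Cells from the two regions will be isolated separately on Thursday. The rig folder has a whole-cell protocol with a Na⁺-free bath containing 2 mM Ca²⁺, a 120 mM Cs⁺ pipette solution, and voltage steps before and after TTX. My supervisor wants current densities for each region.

What will my subtraction contain? It will contain everything passing through TTX-blocked channels, and Cs⁺ slightly permeates Na⁺ channels. I would be measuring Ca²⁺ influx plus Cs⁺ efflux. At the apex, that efflux can hide the inward current completely, so I could report an absence that isn't real.

The pipette solution has to change. I'll use impermeant N-methyl-D-glucamine (NMDG) at 150 mM, with 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl. No salt or titrant can bring in Cs⁺, K⁺ or Na⁺, and I must check the bath for those too.

Both regions get identical solutions. I'll hold at −100 mV, step from −90 to −25 mV in 5 mV increments, repeat in at least 10 µM TTX, subtract, and divide by capacitance. Before averaging the curves, I'll look at every cell, since an outward difference would suggest incomplete dialysis or drift.

The evidence for this unmasking is limited, so I'll confirm that my inward current vanishes when I hold at −50 mV and survives 100 µM Ni²⁺ and 1 µM verapamil.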